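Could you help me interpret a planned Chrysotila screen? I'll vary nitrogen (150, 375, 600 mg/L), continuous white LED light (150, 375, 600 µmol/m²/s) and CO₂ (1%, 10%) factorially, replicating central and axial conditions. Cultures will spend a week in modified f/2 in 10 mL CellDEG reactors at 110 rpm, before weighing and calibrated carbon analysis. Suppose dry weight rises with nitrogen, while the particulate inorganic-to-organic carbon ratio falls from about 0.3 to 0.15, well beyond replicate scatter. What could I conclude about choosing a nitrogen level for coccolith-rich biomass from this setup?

Halving the ratio takes calcite from roughly 55% to 40% of salt-free dry weight, assuming organic matter is half carbon. The fall could simply reflect extra organic growth diluting the coccoliths, so it doesn't establish that nitrogen inhibits calcification. Either way, the harvest is poorer in calcite, and your ranking for richness holds. Total yield is a separate measure: high nitrogen gives more calcite per litre only if organic carbon more than doubles, which your carbon analysis will show.

Provided the trend holds at your chosen light and CO₂ settings, 150 mg/L is the best tested level for coccolith-rich biomass in these one-week cultures, at the cost of lower dry weight.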